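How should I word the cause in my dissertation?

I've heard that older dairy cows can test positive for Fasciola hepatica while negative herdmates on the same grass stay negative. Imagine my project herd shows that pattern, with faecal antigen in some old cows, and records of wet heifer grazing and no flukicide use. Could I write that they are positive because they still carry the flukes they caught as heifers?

That sentence needs a "probably". Antigen in untreated cows indicates live flukes, but neither it nor the antibody level dates their arrival. Grazing cows could also have been infected as adults, in earlier years or through occasional transmission.

If your results fit, write: "The absence of seroconversion indicates low risk on the pastures grazed that season. Older cows probably remained positive because flukes acquired as heifers survived without treatment."

Put the grazing and treatment histories beside that statement, say whether your negative cows covered any dry-cow pasture, and base your conclusion about current transmission on their retests.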